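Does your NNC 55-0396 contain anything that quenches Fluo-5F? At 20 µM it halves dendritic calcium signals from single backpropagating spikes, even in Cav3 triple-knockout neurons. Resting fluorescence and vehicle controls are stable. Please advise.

Quenching is unlikely, because it should also lower resting fluorescence, and a uniform quench would cancel out of ΔF/F. Since the effect persists without Cav3 channels, the likeliest explanation is off-target activity of NNC 55-0396 itself, which should not be assumed selective at 20 µM.

The main candidates are block of high-voltage-activated calcium channels and block of sodium channels, which would weaken backpropagation. A smaller dendritic spike opens fewer calcium channels of every type. Whether the compound shrinks it may depend on the cell and location, so check at your imaging site by dendritic patching or voltage imaging, as a stable somatic spike cannot rule this out. Compare spike amplitude, width and maximum rate of rise before and after application, and image both proximal and distal sites. A smaller or slower spike with mainly distal loss suggests sodium channels, while an unchanged local spike with proximal loss favours calcium channels. If that is ambiguous, measure calcium currents during voltage steps in TTX in knockout neurons.

To exclude optical interference directly, add 20 µM compound or vehicle to Fluo-5F salt in a calcium-containing buffer and compare fluorescence. If they differ, send the readings and lot number to technical support and request the certificate of analysis.

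For isolating T-type channels, we suggest TTA-P2 at about 1 µM, or Z944 at a similar concentration, after confirming that it has no effect in your knockouts and leaves the local spike unchanged in wild types. If you need to keep NNC 55-0396, test 1 to 10 µM in both genotypes, although there may be no fully selective window. Use a fresh slice each time, as washout is poor.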